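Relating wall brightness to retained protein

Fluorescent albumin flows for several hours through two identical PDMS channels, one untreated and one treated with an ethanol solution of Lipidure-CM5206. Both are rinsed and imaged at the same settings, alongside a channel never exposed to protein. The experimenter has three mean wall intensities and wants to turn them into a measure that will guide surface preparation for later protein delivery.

Ethanol hardly swells PDMS, so the polymer probably remains poorly anchored. Each intensity comprises background B plus a signal proportional to bound protein. Subtracting B and dividing cancels the proportionality constant, giving residual adsorption R = (coated − B)/(untreated − B). Poorly covered walls should give R near one.

Lowering R requires polymer that stays put, which suggests swelling the surface to admit chains and shrinking it to hold them. Accordingly, coat with 0.5 wt% in ethanol/chloroform (1:9 by volume) in a hood, and dry completely. This protection endures ethanol and sterilising heat. The mechanism is inferred, so confirm that R falls.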